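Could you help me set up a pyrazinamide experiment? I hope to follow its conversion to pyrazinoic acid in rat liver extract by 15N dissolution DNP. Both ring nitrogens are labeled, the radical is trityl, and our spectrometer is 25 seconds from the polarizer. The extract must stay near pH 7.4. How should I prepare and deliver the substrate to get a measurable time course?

The natural first attempt is dissolution in pH 7.4 buffer, but that may cost you the signal. Nicotinamide's ring polarization disappears during neutral transfer on at least one instrument, despite D2O or a transfer magnet, yet survives at pH 12–13. Not every lab sees the same thing, and nobody should assume that base helps pyrazinamide, so try both.

Dissolve two 50 mg samples from one batch in 4 mL each. Use neutral buffer for one, and 40 mM Tris with roughly 0.15 M NaOH for the other. Include 0.2 g/L EDTA in both, and match the path and timing.

Neutralize the basic sample at the spectrometer with about 10 μL of concentrated HCl per 500 μL, having refined that dose on unpolarized solution. Shake for 4 seconds, acquire promptly and verify the pH. With nicotinamide, only about a fifth of the polarization usually survives this step. Check this extract-free sample for pyrazinoic acid too, since hydrolysis could mimic metabolism.

Adopt base if it clearly leaves more signal and enough for kinetics. If neutral buffer is usable and does as well, keep it.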